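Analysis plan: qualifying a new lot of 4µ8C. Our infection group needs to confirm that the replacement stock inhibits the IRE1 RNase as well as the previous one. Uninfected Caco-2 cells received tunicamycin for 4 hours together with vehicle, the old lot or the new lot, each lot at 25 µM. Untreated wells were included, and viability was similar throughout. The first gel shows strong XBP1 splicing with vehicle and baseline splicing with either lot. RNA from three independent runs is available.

A rushed report saying "IRE1 is off" would overstate the result, because 4µ8C spares kinase signalling. Our conclusion will concern the RNase, for which splicing is the appropriate assay.

Splicing can give a false negative when cells cannot rejoin the cut transcript, as may happen when infection lowers RTCB. These cultures are uninfected, and the vehicle wells show that the same cells splice well under the same stress. The standard analysis will therefore proceed without phosphorylation or ligase blots.

For each well, we will calculate the spliced fraction as spliced ÷ (spliced + unspliced). Within each run, percent inhibition will be 100 × (vehicle fraction − inhibitor fraction) ÷ (vehicle fraction − untreated fraction). A run will be valid only if tunicamycin clearly induces splicing in the vehicle wells. The new lot will pass if it matches the old within the assay's usual variation.

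Findings on splicing during infection are inconsistent, so anyone taking this stock into infected cultures should check splicing capacity and IRE1 phosphorylation there.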